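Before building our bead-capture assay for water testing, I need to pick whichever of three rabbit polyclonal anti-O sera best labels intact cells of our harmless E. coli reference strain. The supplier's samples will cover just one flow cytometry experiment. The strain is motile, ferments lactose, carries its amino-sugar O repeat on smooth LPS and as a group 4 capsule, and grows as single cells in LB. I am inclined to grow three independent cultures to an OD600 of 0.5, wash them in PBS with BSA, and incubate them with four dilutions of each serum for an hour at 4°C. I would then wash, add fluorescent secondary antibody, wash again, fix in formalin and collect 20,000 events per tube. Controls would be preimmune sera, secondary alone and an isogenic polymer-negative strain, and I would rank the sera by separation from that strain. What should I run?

The capsule should not hide my target, since it carries the same repeat as the LPS, and antibody bound to either counts as labeling an intact cell. Formalin could modify any free amino groups on the sugars, but it arrives after binding. The polymer-negative strain may expose more core and outer membrane protein, which would overstate background, though I can spot that by reading each strain's fluorescence separately.

What worries me more is that a bright event could be either one well-labeled cell or several modestly labeled cells stuck together. Anti-O sera agglutinate, and I am giving them an hour with a highly repetitive antigen, pelleting the cells, adding a second cross-linking antibody and fixing the result. Growth as single cells in LB says nothing about their state after that. None of my controls should clump much, so aggregation would look perfectly specific, and it would recur in all three cultures. The dilutions may not expose it either, because each serum could agglutinate most at a different concentration.

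I cannot tell how severe this will be, since the capsule may reduce agglutination. Still, it could reverse the ranking, and I have no serum for a second attempt. Scatter gating alone is weak protection because bacterial doublets overlap with long or dividing cells.

I will run the planned cultures, dilutions and controls, but stain at about 10⁶ cells per mL to make encounters between cells less frequent. Before acquisition, I will also examine a settled drop from each fixed, antiserum-stained reference tube under the fluorescence microscope and exclude dilutions where more than roughly a tenth of the objects are clumps. Among the remaining tubes, the serum whose median fluorescence best separates from the polymer-negative strain goes onto the beads.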